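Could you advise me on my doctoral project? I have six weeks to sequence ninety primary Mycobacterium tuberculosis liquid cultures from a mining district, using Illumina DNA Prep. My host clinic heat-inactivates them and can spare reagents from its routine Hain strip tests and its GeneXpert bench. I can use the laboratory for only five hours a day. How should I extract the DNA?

The customary choice is CTAB, which overruns your five hours, while alkaline kits get dismissed too readily as incompatible with tagmentation. Ask for the Hain kit, GenoLyse. After saline washing and DNase treatment, lyse the cells, precipitate the supernatant with sodium acetate and ethanol, and purify with one volume of AMPure XP beads. This can yield CTAB-quality data. Leave the Xpert buffer alone, because its impressive yields conceal library failure, which a roughly 600 bp mycobacterial PCR can flag. Support is still preliminary, so verify mapping and depth on a handful of cultures first.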